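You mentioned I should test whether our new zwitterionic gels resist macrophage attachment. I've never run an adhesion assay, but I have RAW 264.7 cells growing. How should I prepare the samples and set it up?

I'd seed the cells onto gel discs for 24 hours, rinse gently and count what remains against tissue culture plastic. Include a PEG gel as a low-adhesion benchmark and, ideally, GelMA to show that cells on an adhesive gel survive your rinsing.

- Cast gels about 1 mm thick from filtered precursor and wash them all in plenty of sterile PBS for at least three days, changing it daily. Punch after swelling to fit a 48-well plate snugly, with four discs per material.
- Soak overnight in DMEM with 10% FBS, since adsorbed serum proteins drive attachment.
- Gently scrape low-passage cells at about 70% confluence, check viability and seed 30,000 per well in 300 µL. Add a three-hour set if you want initial attachment too.
- Dip each disc in three baths of warm PBS containing calcium and magnesium, then place it face up in a fresh well. Rinse the plastic controls three times.
- Stain with 2 µM calcein AM and Hoechst for 30 minutes, and image five preset fields per disc.

Report cells/mm², averaged per disc, from three independent runs. A good resistant gel should retain under about a tenth of the plastic count.

Toxic gels also look beautifully clean, so check that cells on plastic stay healthy in medium incubated with a spare disc for 24 hours. Unbound polymer or solvent may also hinder attachment and mimic resistance. That may not happen with your chemistry, so check once by casting an extra set earlier, washing it for a week and seeding it alongside. If it holds more cells, lengthen your wash until counts plateau.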